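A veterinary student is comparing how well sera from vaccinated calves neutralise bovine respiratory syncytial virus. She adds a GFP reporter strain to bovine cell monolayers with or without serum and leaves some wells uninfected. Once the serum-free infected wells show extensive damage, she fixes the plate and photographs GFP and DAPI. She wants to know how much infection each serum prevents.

**1. Counting green cells is customary but can underestimate infection. Why?**

Dying syncytia can stay attached after losing GFP, so their nuclei pass as uninfected.

**2. What should she measure?**

She should find syncytia by grouping tightly packed DAPI nuclei, choosing spacing and size cutoffs that match hand-drawn examples and rarely flag equally dense uninfected monolayers. She should report these alongside GFP area and cell number.

**3. Does her virus leave dark syncytia?**

The evidence comes from another virus, so she should check by overlaying her clusters on the GFP images.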